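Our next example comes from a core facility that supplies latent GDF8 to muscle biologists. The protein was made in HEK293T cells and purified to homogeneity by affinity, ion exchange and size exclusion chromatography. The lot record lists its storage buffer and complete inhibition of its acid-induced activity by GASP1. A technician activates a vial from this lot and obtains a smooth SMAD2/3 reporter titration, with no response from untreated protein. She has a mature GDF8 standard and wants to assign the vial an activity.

These reporter cells cannot tell GDF8 from TGFβ or activin, so a standard curve measures GDF8 only when GDF8 is what drives the signal. That becomes a difficulty with partly purified conditioned medium, where acid can bring out unrelated activity, possibly from latent host TGFβ. With such material, you count only what a selective antagonist blocks, and you check it against a mock purification and protease activation.

Now look at her lot record. The complex is highly purified, and GASP1 is already known to abolish its activity after acid. There is no resistant signal to subtract. She can read her result directly from the curve, as follows.

First, she sets aside an untreated aliquot and holds another at pH 2.5 for one hour, with a tube of buffer handled alongside it. She neutralizes both and records the volumes added.

Second, she makes serial dilutions of the activated protein and of mature GDF8 in the same assay medium. The standard has to be the matching ligand, since GDF11 can be several times more potent in these assays.

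Third, she puts samples, standards, buffer and untreated protein on the same plate in replicate, incubates them for her usual period, and measures luminescence.

Fourth, she fits the standard curve and interpolates the sample wells that lie above baseline and below saturation.

Fifth, she multiplies each concentration by its total dilution, including the acid and base. She checks that the corrected values agree and averages them.

Finally, she records the answer as activity in mature GDF8 equivalents. She does not call it the mass released, because active ligand can stay attached to its prodomain. With that entry made, the job is finished.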